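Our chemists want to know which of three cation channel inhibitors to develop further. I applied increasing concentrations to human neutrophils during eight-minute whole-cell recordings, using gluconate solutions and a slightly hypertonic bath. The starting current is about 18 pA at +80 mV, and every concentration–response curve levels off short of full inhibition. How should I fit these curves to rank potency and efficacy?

Your traces arise as pipette solution dialyzes the cell, which gradually opens volume-regulated anion channels despite the hypertonic bath. Gluconate enters through them, adding outward current just as you reach the higher doses. This could create your plateaus and scramble the ranking.

Before fitting, repeat the curves in amphotericin perforated patch, which leaves those channels essentially closed. If you need dialysis, include 100 µM NPPB in every bath, having confirmed that it spares your target. Run vehicle controls for the same eight minutes to look for remaining drift, then rank the compounds from the new curves.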